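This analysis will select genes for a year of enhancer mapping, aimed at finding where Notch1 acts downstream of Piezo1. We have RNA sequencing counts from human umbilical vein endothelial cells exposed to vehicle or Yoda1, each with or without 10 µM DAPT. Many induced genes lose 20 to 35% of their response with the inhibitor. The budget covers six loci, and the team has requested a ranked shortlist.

Ranking by DAPT sensitivity alone could commit us to Notch-independent genes, because DAPT can weaken Yoda1-driven calcium influx by roughly 30%. As that figure is provisional, we will first record calcium under our dosing schedule and calculate 1 − (inhibitor area / vehicle area) from background-corrected traces. We will also measure induction, calcium and Notch1 cleavage with the ADAM10 inhibitor GI254023X at 5 µM. Genes will advance to NOTCH1 knockdown if their induction falls while cleavage is blocked and influx is preserved. Modest losses seen only with DAPT will not qualify.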